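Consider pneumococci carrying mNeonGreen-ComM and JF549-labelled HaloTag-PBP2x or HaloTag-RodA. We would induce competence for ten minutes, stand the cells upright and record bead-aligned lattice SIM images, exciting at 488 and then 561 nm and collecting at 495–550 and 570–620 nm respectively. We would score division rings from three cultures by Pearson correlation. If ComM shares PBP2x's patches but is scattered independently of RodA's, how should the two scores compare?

I picture each upright cell showing its division ring face on, so Pearson correlation asks whether the two signals brighten at the same positions. Shared patches should raise it, while independent patches should not.

Could leakage between channels fake that agreement? mNeonGreen is barely excited at 561 nm, so sequential excitation keeps it out of the red image. JF549 absorbs weakly at 488 nm, but little of its emission falls below 550 nm. Leakage would need to rival the real patch contrast to matter, and I expect it to be far smaller. Both strains also use the same fluorophores.

I also notice that all three proteins occupy a ring. If I include the dark centre and surroundings, that common outline gives a positive correlation even for independent patches. This could narrow the gap, but SIM resolution of roughly 120 nm leaves many resolvable positions around a circumference of roughly 2–3 µm, so the patch information should survive.

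I expect ComM–PBP2x to score higher than ComM–RodA. The RodA score may well remain positive because of the shared ring, approaching zero only if I correlate intensities along the circumference alone.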